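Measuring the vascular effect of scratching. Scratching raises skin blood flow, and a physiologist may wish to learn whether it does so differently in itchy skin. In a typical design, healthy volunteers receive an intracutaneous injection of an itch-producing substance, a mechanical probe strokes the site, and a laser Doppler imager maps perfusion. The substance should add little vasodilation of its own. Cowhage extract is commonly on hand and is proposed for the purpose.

A quick analysis would credit scratching with a broad rise in perfusion that the injection had caused. Cowhage leaves surrounding vessels largely undisturbed only when delivered on spicules. As an injected extract it provokes an axon reflex covering an area about an order of magnitude larger. Deeper mechano-insensitive C-fibres are thought to be responsible, although this explanation is an inference.

Suitable injectable stimuli are β-alanine at 100 mM (8.9 mg/mL) and BAM8-22 at about 20 µM (0.04 mg/mL), which mainly excite mechanosensitive fibres. The small erythema that BAM8-22 may produce is no reason to reject it at this dose. Either is given as 50 µL in synthetic interstitial fluid, pH 7.4.

The evidence is narrow, so each laboratory should confirm the response at unscratched forearm sites. Scans are taken at baseline, 1.5 minutes and 3.5 minutes. Dilated area equals the number of pixels above baseline noise times the area of one pixel. The larger value is compared with a provisional limit of 1 cm², checked against vehicle and histamine.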